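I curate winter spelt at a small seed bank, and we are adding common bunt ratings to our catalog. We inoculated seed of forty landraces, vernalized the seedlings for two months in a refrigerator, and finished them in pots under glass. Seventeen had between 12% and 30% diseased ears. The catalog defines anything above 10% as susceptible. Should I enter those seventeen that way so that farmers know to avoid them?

Enter them as unconfirmed. In bread wheat, prolonged steady cold followed by indoor growth can send field-resistant lines above 10%. The evidence is limited and may not carry over to spelt, so check before steering farmers away.

Sow all forty outdoors in autumn with the same spore batch, resistant and susceptible checks, and at least two randomized blocks. Repeat the next year. Label a landrace susceptible when its field percentage of diseased ears repeatedly exceeds 10%. Flag those failing only under glass as possibly environment-sensitive. Subtracting a fixed amount will not work, because resistances respond differently.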